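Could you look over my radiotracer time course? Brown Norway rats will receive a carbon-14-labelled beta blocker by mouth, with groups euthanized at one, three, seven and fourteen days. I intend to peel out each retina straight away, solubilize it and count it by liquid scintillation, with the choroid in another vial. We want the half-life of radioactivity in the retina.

Add a short fixation. Fresh peeling carries over pigment, and melanin-bound label can dominate late counts, giving the retina the pigment's long half-life.

Withdraw aqueous and vitreous in situ, enucleate, and give each globe 90 minutes in 2 mL of room-temperature 10% neutral buffered formalin. The retina then detaches more cleanly. Remove dark flecks and verify with sections.

Expect modest loss, although few drugs have been checked. Count the spent fixative and compare whole eyecups from fixed and unfixed partner eyes. Neither check reveals label moving between layers.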